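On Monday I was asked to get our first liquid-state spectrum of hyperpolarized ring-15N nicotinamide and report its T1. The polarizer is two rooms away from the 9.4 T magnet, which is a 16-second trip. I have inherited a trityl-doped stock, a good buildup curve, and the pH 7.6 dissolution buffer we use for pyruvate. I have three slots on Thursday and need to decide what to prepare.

This ring nitrogen relaxes within a few seconds at low field in neutral solution, however respectable its T1 looks inside the spectrometer. Our pyruvate buffer would therefore leave me almost nothing.

I would have guessed that four units above the pKa was plenty, but the lifetime keeps climbing toward pH 13. Proton exchange is the suspect, though that is unproven. So I'll dissolve in plain H2O with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, set to pH 13, and verify that the collected liquid reads 12–13. The stock gets no base, because it would hydrolyze to nicotinate.

I needn't borrow a transfer magnet or find a protective additive. The D2O can stay on the shelf, since it is no cure at neutrality and worsens lifetime and polarization in alkali.

I'll acquire near 300 ppm without neutralizing, then correct for flip angle α and repetition time TR with 1/T1 = 1/T1obs + ln(cos α)/TR.

This hasn't worked equally well everywhere, so I'll spend two slots at pH 13 and one on a neutral control.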